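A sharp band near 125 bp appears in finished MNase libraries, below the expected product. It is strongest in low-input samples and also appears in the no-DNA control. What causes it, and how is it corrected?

The band is almost certainly adapter dimer. Two Illumina adapters ligated without an insert amplify to about 120–130 bp, whereas a mononucleosome library runs near 270 bp. Scarce input leaves more adapter free to dimerise, and the no-DNA control shows that the band does not come from your chromatin.

1. Rescue existing libraries with a 0.8–0.9× SPRI bead cleanup, repeating once if necessary. Use about 1× if you need subnucleosomal inserts, accepting less complete removal.
2. If the band persists or dominates, run a 6–8% native polyacrylamide gel and excise the library. This also separates short inserts from dimer better than beads do.
3. In future preps, match the adapter to the input. Typical dilutions are 1:10 for 5–100 ng and 1:25 below 5 ng, although this depends on the kit. Dilute it fresh, and add it separately from the ligase mix.
4. Remove excess adapter before PCR, with a second bead cleanup for the lowest inputs, and use the fewest cycles that give enough library.

Recheck the trace and requantify before sequencing, aiming for less than about 0.5–1% dimer, because dimers cluster efficiently and take a disproportionate share of reads. If the libraries are too dilute to clean individually, pool the indexed samples first to reduce losses.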